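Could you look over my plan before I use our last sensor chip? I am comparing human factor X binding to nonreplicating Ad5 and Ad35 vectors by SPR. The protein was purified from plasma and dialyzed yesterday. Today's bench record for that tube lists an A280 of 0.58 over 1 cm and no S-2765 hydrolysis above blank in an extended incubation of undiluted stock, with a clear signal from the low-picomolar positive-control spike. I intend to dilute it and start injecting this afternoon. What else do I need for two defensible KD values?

You can go ahead as planned. Plasma factor X causes trouble when it contains traces of active factor Xa, which can interfere with certain adenovirus types and create an apparent difference between vectors. Such stocks need 125 µM GGACK for 30 minutes on ice, followed by dialysis. However, S-2765 is a chromogenic Xa substrate, and the very tube you will use is negative in a sensitive assay with a working control. You have shown that there is no activity worth inhibiting.

Start by making sure the samples share a buffer. The protein and both vectors should have been dialyzed separately, at 4°C, against 10 mM HEPES at pH 7.4 with 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂. Supplement a fresh portion with 0.1% bovine serum albumin and 0.05% polysorbate 20 for the run and all dilutions.

Your absorbance divided by 1.16 gives 0.5 mg/mL, or about 8.5 µM. Scout each vector briefly, then make four or more dilutions spanning its KD, including one duplicate. The two vectors may need quite different ranges, and a tight interaction can fall below 1 nM.

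Couple about 300–5,000 response units of particles, staying as low as the signal allows, and leave a reference channel. Inject at 50 µL/min, lengthening one dissociation if the complex decays slowly. Strip the bound protein for two minutes with running buffer in which 3 mM EDTA replaces both divalent cations, and allow a minute of re-equilibration.

Finally, subtract the reference channel and buffer blanks, fit each series globally to a 1:1 model, and divide koff by kon to obtain KD. Report it only if the model follows the curves. Otherwise, check for aggregates and mass transport limitation. With good fits, you can read a difference as a difference in affinity for human factor X, although assigning it to hexon would take hexon-specific controls.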